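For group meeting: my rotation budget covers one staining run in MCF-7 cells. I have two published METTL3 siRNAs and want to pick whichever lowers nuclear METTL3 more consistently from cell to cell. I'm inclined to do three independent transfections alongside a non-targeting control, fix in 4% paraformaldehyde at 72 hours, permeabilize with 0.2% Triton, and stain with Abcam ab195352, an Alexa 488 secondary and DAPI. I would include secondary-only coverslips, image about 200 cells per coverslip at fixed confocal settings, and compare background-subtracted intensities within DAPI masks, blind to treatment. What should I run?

We care about consistency between cells, so the question is whether anything besides knockdown could widen or narrow the distribution of nuclear intensities. Uneven siRNA uptake could leave some cells bright, but that is part of what we want to measure, and three independent transfections should separate a recurring pattern from one poor delivery. Fixing much earlier would risk measuring leftover protein, while waiting much longer would let division dilute the siRNA. Seventy-two hours sits sensibly between those problems.

Could the stain flatten real differences? At ordinary working dilutions, antibody is unlikely to run short over a monolayer, and paraformaldehyde followed by Triton should give good nuclear access. Secondary-only coverslips won't reveal nonspecific binding by the primary, but loss of nuclear signal with two different siRNAs would itself be good evidence of specificity. Any remaining nonspecific signal should affect both treatments alike, so it is unlikely to reverse their ranking.

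METTL3 will probably vary with cell cycle and local density even without knockdown, and the non-targeting cells show us that baseline spread. Because the masks come from DAPI, we won't lose the best-depleted nuclei for being dim, while fixed settings and blinding keep the comparison fair. About 200 cells will place the poorly depleted fraction within roughly seven percentage points per coverslip. We might miss a small difference between the siRNAs, but one that small would hardly affect our choice.

We should spend the staining run on exactly the experiment proposed. We'll look at each transfection's distribution against its own non-targeting control and choose the siRNA that repeatedly leaves fewer nuclei in the control range. If they are indistinguishable on that measure, either will serve, and we can take the one with the lower median.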